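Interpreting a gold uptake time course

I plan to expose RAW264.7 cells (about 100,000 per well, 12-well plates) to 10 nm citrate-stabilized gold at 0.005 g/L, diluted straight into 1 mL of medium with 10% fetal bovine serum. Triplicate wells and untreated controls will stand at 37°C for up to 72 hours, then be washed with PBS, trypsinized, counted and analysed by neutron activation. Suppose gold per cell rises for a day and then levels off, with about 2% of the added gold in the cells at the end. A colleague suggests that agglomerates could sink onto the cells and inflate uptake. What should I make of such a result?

Let's imagine we got this wrong despite clean untreated wells, and work backwards. Neutron activation counts gold however it arrived, so the unseen step would be delivery. We add 5 µg per well and recover about 100 ng. Could that have fallen onto the cells?

Citrate gold does agglomerate in salt solutions, but we are diluting straight into 10% serum, where protein greatly exceeds what is needed to coat the particles and generally keeps them dispersed. Our medium is about 2.6 mm deep. Over 72 hours, a single particle settles roughly 0.3 mm but diffuses roughly 4 mm, so diffusion already brings much of the dose within reach of the cells. With only 2% retained, supply is hardly limiting, and small clusters would change little. We would need large agglomerates that sink quickly. A small fraction of those could contribute, but these conditions give us little reason to expect them. Comparing the plasmon band in complete medium at the start and end would reveal substantial agglomeration.

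The other place we could go wrong is the denominator. RAW264.7 cells double in roughly 12 to 20 hours, sharing their gold between daughters. Steady uptake balanced by division would flatten gold per cell after a day or two, without anything saturating. Our counts let us check this, because total cellular gold per well would keep rising while they divide.

So we can take the result as real, modest uptake, with sedimentation unlikely to have inflated it much. We should report about 2% of the dose as cell-associated gold, probably mostly internal after washing and trypsinization, and plot gold per well beside gold per cell before attributing the plateau to a limited capacity. The exposure can go ahead as planned.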